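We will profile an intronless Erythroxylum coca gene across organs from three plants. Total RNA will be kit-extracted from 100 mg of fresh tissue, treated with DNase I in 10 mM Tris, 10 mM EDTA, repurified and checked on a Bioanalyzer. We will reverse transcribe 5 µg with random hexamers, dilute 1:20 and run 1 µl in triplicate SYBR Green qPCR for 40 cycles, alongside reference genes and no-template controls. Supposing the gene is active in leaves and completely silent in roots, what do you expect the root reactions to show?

The root reactions will probably amplify, even though the gene is silent, because the DNase step will not work as written.

DNase I needs magnesium and calcium ions. This buffer supplies neither, and 10 mM EDTA will chelate any traces. Kit-extracted RNA usually carries some genomic DNA, and repurification will not reliably remove it. Since the gene has no introns, that DNA gives the same product and melting peak as cDNA. The no-template controls will stay blank, and a good Bioanalyzer trace will not exclude contamination at this level.

Assuming a 20 µl reverse transcription, each well receives about 12 ng of RNA equivalent. Contamination of 0.1 to 1% would supply very roughly tens to hundreds of gene copies, giving a Ct in the region of 29 to 35. You would mistake this for weak root expression and underestimate the contrast with leaves.

Digest in the enzyme's magnesium and calcium buffer, adding EDTA only afterwards, and run no-RT controls for every sample. Silent roots should then give no specific product with or without reverse transcriptase.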